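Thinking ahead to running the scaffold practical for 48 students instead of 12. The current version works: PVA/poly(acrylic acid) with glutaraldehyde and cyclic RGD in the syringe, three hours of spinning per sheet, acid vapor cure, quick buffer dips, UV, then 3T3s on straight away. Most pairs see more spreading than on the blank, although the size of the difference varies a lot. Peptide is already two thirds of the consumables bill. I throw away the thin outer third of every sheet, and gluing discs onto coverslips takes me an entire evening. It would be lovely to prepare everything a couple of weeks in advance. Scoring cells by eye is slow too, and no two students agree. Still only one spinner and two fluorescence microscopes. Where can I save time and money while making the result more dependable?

Change the first soak. Acid curing leaves blended peptide free to leach, so uneven dips may explain much of your variation. Put cured mats straight into 1 M NaOH (corrosive) for 12 hours at room temperature to retain it, then wash with medium until its pH holds. Pilot this with your cyclic RGD, including lower loadings to cut the bill.

Alternatively, take the RGD out of the syringe and couple it only to finished discs, so none is buried or discarded. This adds handling but may save more peptide. Activate with 50 mM EDC and 25 mM NHS in MES, pH 5.5, for 20 minutes, rinse, and invert for two hours on 30 µL of amine-bearing cyclic RGD in PBS. Pilot 25, 50 and 100 µg/mL against your current version.

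Spin directly onto coverslips taped to the collector, moving it periodically for even coverage. Try 20 to 30 minutes per load, since cells only need a thin layer, and your outer third may prove usable. If mats lift, hold them with silicone rings.

Only after the NaOH or coupling step, add 0.1 M glycine and an overnight PBS soak, because residual acid and aldehyde may explain some variation. Treat blanks identically, including any NaOH. Rinse in water, dry, refrigerate with desiccant and UV before use. Retention over weeks is uncertain, so include two-week-old discs in the pilot. If they disappoint, store cured mats unwashed under vacuum and soak or couple a day or two before.

For scoring, fix at one set time, stain with phalloidin and DAPI, and use one Fiji macro to report area per cell. Ten minutes per pair gets everyone through both microscopes in two hours. Code the samples and pool the class results.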